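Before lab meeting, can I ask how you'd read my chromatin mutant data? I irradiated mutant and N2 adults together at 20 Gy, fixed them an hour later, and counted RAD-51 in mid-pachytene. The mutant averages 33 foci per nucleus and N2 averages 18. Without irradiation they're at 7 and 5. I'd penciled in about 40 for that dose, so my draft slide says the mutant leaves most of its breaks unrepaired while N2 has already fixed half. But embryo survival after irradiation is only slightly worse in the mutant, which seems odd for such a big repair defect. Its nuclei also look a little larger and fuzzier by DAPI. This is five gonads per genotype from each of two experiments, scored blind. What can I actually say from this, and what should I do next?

You can say the mutant gains about twice as many RAD-51 foci as N2 (26 versus 13 above baseline), but not that repair is defective. Your 40 looks like a break estimate, and those can overpredict induced foci about threefold. N2's 18 is reasonable for 20 Gy, so drop both claims about the fraction repaired. Larger, fuzzier nuclei hint at looser chromatin, which could increase breakage, RAD-51 loading or antibody access, all compatible with the mild survival effect.

1. For the slide, plot each gonad's mean by experiment.
2. Fix both strains at 0.5, 1, 2, 4 and 8 hours in three experiments, allowing for nuclei moving along the gonad. Slower proportional clearance supports a repair defect, while a higher peak with normal clearance favors formation or detection.
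3. Measure nuclear volume and focus intensity in your existing stacks, since N2's compact nuclei may merge foci.
4. Focus yields vary between labs, so check yours in N2 at 0, 10, 20 and 30 Gy.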